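Two vortices appear when concentrated acid and base enter opposite sides of a shallow well to switch a surfactant on and off. They look like the surfactant's work. Yet they also form when a surfactant ingredient is withheld, possibly because the dense feeds sink. Only the clustering of floating droplets requires the surfactant.

Stopping the feeds would never reveal this. When a control removes a whole treatment, the side effects of delivering it are assigned to its intended action.

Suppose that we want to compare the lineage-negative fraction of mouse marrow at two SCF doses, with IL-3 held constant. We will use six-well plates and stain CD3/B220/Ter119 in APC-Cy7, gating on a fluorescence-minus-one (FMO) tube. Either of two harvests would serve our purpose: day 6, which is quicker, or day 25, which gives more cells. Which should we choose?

The antibodies correspond to the feeds, and antigen recognition to the surfactant. An FMO shuts off the feeds, so it cannot show staining caused merely by adding antibody. How much that matters depends on a fact about these cultures: mast cells can be absent in the first week, but dominate by the fourth, and they bind antibodies nonspecifically. On day 25, their dim staining would be called lineage-positive, understating the negative fraction.

Choose day 6, and confirm that the FMO agrees with an isotype tube. This contains the whole panel, with each lineage antibody replaced by a control matched for isotype, fluorochrome and concentration. If you later need day 25, preincubate all tubes with titrated heparin and Fc block to suppress mast cell binding, and set the boundary above the dim population in each dose's own isotype tube.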